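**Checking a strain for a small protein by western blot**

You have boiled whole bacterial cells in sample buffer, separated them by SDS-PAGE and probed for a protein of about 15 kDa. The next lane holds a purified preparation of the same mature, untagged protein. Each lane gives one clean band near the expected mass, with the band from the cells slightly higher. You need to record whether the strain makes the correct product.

**Possible cause.** Lysate can slow a small protein, so identical molecules may run higher in a crude sample than in a pure one. Requiring alignment with the pure standard can fail a good strain.

**Remedy.** Use purified protein mixed into lysate as your reference, and include it on the first gel in future.

1. Prepare lysate from a strain lacking the target, matching growth conditions and cell equivalents.
2. Add standard to part of it before the sample buffer, aiming for the test band's intensity.
3. Run pure standard, spiked negative, test and unspiked negative side by side.
4. Accept a test band that aligns with the spiked band and is absent from the negative. Set your tolerance from repeat runs.

**If doubt remains.** Spike the test lysate itself. One stronger band supports a lysate effect, while a persistent doublet suggests a real difference, such as incomplete processing.

**Limits.** The evidence comes from the fimbrial subunit CfaB in one gel system. Compare your pure and spiked lanes to learn whether your protein shifts.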